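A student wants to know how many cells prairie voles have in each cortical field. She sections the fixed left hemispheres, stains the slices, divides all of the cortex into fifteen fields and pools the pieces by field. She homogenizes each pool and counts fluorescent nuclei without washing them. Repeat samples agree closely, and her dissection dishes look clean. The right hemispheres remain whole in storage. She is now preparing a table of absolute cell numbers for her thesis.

Question 1. Can she enter her counts as they stand?

Answer. She should first measure recovery. Fixed cortex that has been sliced and finely dissected can yield roughly 25-30% fewer nuclei than cortex processed whole, even without washes. Clean dishes do not exclude microscopic losses, and repeat samples describe only what reached the homogenizer. Calculating how many nuclei the blade hits would explain just a few percent. The remainder probably builds up over many small handling steps, although their individual shares are unknown.

Question 2. How should she obtain the numbers for her table?

Answer. First, she dissects each stored right cortex without sectioning it, following the outer limits and white matter treatment used on the left. Any mismatch would distort the apparent loss. Second, she homogenizes and counts it. Third, she confirms that each left field was sampled directly from a known homogenate volume, converts concentrations to totals and adds all fifteen. Fourth, she calculates F = intact right total / summed left total for each vole. Finally, she multiplies every field by that vole's F before averaging across voles, and reports raw counts and factors beside the corrected values.

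Without intact tissue, she could borrow a factor of about 1.4 only if her work closely resembled the preparation it applies to: mouse cortex, cryoprotected, gelatin-embedded, cut at 200 μm, stained and finely divided. The evidence for it is narrow, so she would label the estimate as borrowed and allow at least 1.25-1.6.

Question 3. Her corrected sums will equal her intact totals. Will that prove them right?

Answer. No, because the formula forces that equality. She should check whether F is similar across voles and whether intact totals agree with independent counts using the same boundaries. She is still assuming symmetric hemispheres and equal proportional loss across fields and cell types. Each field's percentage stays unchanged, so any selective loss remains uncorrected.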